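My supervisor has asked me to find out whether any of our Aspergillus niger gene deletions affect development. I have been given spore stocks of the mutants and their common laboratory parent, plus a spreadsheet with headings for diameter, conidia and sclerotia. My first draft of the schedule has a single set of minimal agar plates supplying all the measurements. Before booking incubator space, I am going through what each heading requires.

Diameter and conidia can stay on detergent-free growth plates. Sclerotia cannot, because I would get nothing from the parent and have nothing to compare. It would be tempting to call the trait unmeasurable, yet this strain produces lots of them when induced.

So I need a second stack, made of malt extract agar plus Triton X-100 at 10 mL per litre. Could I save effort by spiking the minimal agar? No, that base does not support the response, and neither does complete medium. I will dilute the stocks to deliver between 25 and 100 conidia per plate and book the 30°C incubator for a day-six reading, with another look on day fourteen. Plain malt extract plates will catch any mutant that needs no inducer.

My number will be total sclerotia on well-separated colonies divided by how many such colonies I inspect under the stereomicroscope. Since the response fluctuates, the parent goes into each of three runs on the same agar batch. If it produces none, I learn nothing from the mutants, and a stunted mutant might only be detergent-sensitive. I will rename the column "Triton-induced sclerotia".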